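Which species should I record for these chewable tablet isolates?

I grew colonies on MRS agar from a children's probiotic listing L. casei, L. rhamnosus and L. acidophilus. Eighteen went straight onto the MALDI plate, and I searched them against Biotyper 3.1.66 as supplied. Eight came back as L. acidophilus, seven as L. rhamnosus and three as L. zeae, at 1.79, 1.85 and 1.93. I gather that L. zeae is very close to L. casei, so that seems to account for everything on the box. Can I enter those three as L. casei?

Best answer: Calls like these arise because the software ranks stored protein spectra by their resemblance to yours. Close relatives share many peaks, smears vary in quality, and commercial strains may be missing from the library. Any of these might put a neighboring species on top, although the exact cause is unproven.

For supplement colonies run your way, L. zeae between 1.7 and 2.0 usually turns out to be L. rhamnosus. Its thirteen library entries, against one for L. casei, do not guarantee a correct match. Neither does its recognition on your other spots.

Repeat the three spots with 70% formic acid, and make your first PCR an L. rhamnosus assay that excludes L. zeae and L. casei. Use those two and L. paracasei as negative controls, alongside known L. rhamnosus. Back up positives with a second assay or 16S sequencing. If amplifiable DNA is negative, try L. casei and L. paracasei primers, followed by genome sequencing if needed.

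This pattern comes from a single lab, so record names only after confirmation. For now, the box's L. casei remains unverified.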